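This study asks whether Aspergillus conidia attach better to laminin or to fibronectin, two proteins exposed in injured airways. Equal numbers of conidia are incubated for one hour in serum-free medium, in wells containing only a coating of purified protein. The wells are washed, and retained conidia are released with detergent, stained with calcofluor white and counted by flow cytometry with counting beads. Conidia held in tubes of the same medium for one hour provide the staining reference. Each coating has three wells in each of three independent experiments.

A staining reference is useful when its conidia bind dye as the sample conidia do. That condition can fail in epithelial coculture, where conidia may stain weakly while still outside the cells and be mistaken for internalized ones. Such experiments need confocal z-stacks with a host membrane label. Here the wells contain only purified protein, so there are no cells to alter the conidia or engulf them. Samples and references also share their medium and incubation time. We will therefore use ordinary gating on the reference.

1. We will give the reference conidia the same detergent treatment, dye concentration and staining time as the samples, and acquire everything at the same instrument settings.
2. We will identify conidia by scatter and set the calcofluor-positive gate from the stained reference, with unstained conidia showing the background. That gate will apply to every well in the experiment.
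3. We will process coated wells without conidia as blanks, and inspect the sample wells after detergent treatment to confirm that both coatings have released their conidia.
4. We will add a known number of beads to the entire recovered sample and calculate conidia per well as positive events × beads added / bead events. The corresponding blank will be subtracted.
5. We will count an aliquot of the inoculum in the same way and calculate percent attached as 100 × conidia recovered / conidia added.
6. We will average the three wells for each coating within each experiment, treating the independent experiment as the unit of replication.
7. We will calculate the difference between laminin and fibronectin within each experiment, and report all three differences with their mean and its 95% confidence interval.

A consistently higher percentage on one coating will be read as greater attachment to that protein under these washing conditions.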